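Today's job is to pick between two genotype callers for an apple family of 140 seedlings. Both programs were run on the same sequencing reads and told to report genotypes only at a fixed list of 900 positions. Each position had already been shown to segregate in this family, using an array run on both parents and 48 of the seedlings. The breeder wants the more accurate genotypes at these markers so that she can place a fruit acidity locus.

Is comparing the callers at shared, segregating markers enough? It falls short when programs discover their own variants. A caller that overcalls heterozygotes then turns monomorphic positions into spurious rare-allele SNPs, and those positions never enter the shared set. In that case I would have to classify its whole output by heterozygosity and allele frequency.

Here, though, both programs report only the 900 listed positions, and the array has shown that every one segregates in this cross. Neither file contains monomorphic sites at which false SNPs could pile up. The shared markers are the whole output, so the ordinary comparison answers the breeder's question.

I'll match allele coding between the array and the sequence calls, then calculate each program's discordance as mismatched genotypes divided by genotypes compared. I'll also tally missing calls and Mendelian inconsistencies across all 140 seedlings. Because quality scales differ, I'll try several cutoffs and compare at similar call rates. Whichever program makes fewer errors while retaining enough genotypes goes forward to the acidity mapping.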